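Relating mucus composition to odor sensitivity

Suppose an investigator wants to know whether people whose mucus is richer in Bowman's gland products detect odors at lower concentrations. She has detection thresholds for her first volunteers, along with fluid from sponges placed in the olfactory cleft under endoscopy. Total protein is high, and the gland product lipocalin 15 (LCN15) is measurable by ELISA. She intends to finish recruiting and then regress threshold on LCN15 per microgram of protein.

The regression is meaningful only if its predictor describes olfactory mucus, so she should first change her collection method to a small head-down lavage. Neither accurate placement nor abundant protein establishes what a sponge has absorbed. Olfactory mucosa lies in patches deep in a narrow cleft, and a sponge probably takes up mostly respiratory mucus. Variation in that admixture could obscure a real relationship with sensitivity. Lavage fluid is much more dilute, but can be about ten times richer in LCN15 per unit protein.

The volunteer kneels face down, forehead on the floor, and receives 1 mL of saline at 37°C in one nostril. After one minute in position, the volunteer stands, and the draining fluid is caught in a tube. It is frozen immediately in liquid nitrogen and stored at −80°C. An upright or large-volume rinse should not be assumed to do the same job. A respiratory reference is also collected, using a sponge left in the nostril for ten minutes.

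Total protein is measured next. Suitable starting amounts for LCN15 are 2.5 µg/mL of protein for ELISA and about 2 µg per western lane, adjusted with a dilution series. Dividing LCN15 by total protein cancels the added saline, and the sample's origin is checked as follows.

Enrichment = (LCN15/protein in sample) ÷ (LCN15/protein in respiratory mucus)

A good lavage should be enriched some tens of times. If the value is low, posture is the first thing to examine.

She can then regress threshold on the lavage ratios, without pooling them with the earlier sponge values. Age belongs in the model, since normalized LCN15 tends to be lower in older people even when smell is normal.

The evidence is limited to one protein, and the anatomical explanation is untested. For another target, she should try both methods in opposite nostrils and choose by enrichment. Sponges remain appropriate when undiluted mucus is required or a volunteer cannot hold the posture.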